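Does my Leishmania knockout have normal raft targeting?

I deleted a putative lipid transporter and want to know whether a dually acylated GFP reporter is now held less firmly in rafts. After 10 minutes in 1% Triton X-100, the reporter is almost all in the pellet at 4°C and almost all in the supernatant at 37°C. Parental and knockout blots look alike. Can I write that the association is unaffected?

Best answer: Not yet. Cold Triton can leave even loosely held protein insoluble, and warm Triton frees even firmly held protein, so your blots could conceal a large defect.

Add an extraction in between. Try several temperatures on parental cells, starting around 20°C (a lightly tested guess), and pick the one where the reporter just starts dissolving. There, normal association holds while weakened association gives way. Extract both lines at that fixed temperature for 10 minutes, then compare pellet/soluble ratios by Welch's t-test, using at least three biological replicates.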